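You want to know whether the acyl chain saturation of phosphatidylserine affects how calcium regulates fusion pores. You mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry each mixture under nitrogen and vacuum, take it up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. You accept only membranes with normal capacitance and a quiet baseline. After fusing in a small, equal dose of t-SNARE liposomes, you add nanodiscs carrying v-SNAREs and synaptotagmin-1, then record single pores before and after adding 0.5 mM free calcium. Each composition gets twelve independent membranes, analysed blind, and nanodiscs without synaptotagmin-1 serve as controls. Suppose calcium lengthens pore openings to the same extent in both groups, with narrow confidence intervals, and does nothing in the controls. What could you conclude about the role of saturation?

Twelve independent membranes per group, blind analysis and narrow intervals make it unlikely that noise has hidden a large difference. The controls tie the calcium response to synaptotagmin-1 and argue against calcium simply acting on the lipids. I believe that the two sets of membranes responded alike. To turn that into a statement about saturation, I need to know that one contained DOPS and the other a comparable amount of DPPS.

The 80:20 ratio was set in chloroform, but the membranes were painted from decane. That solvent decides which lipids are available to form the film, and it persists as a surrounding reservoir with which the bilayer exchanges material. DOPS has fluid chains at room temperature and disperses readily with DOPC. DPPS has a chain-melting temperature above 50°C when hydrated, and its tightly packing chains and charged headgroup make it poorly soluble in cool alkane. It could remain on the glass or in aggregates, leaving me to paint a bilayer of mostly DOPC. Such a membrane would have normal capacitance and a quiet baseline, so my acceptance tests would pass it.

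Would the calcium response itself prove that PS was there? Synaptotagmin-1 does depend on anionic lipid, but any carried by the nanodiscs or t-SNARE liposomes could supply it locally. The liposome dose is small, which limits that contribution across the bilayer without excluding it near a pore. A reduced amount of DPPS might also suffice for a maximal response. Equal effects could thus mean that saturation is unimportant, or that the assay is insensitive to the painted PS and never tested saturation at all.

I would conclude only that calcium acts similarly on membranes painted from these two mixtures. I do not know how much DPPS was lost, but the risk is too substantial to claim that saturation has no role. Before interpreting further, I would compare surface charge in both kinds of bilayer using nonactin conductance, with pure DOPC as the reference, to establish whether comparable PS is present.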